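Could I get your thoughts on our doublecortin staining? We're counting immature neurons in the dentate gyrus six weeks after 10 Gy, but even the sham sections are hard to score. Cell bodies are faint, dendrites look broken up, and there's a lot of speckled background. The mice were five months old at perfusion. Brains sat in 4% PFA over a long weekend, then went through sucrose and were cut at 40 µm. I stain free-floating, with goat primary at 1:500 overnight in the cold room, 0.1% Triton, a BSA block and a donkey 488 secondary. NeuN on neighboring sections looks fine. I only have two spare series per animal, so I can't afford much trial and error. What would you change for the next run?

I'd add antigen retrieval first. The long fixation has probably masked doublecortin, which can happen while NeuN still stains well. Five-month-old mice also have fewer positive cells than young adults, but those cells should be clear.

1. Heat sections in 10 mM sodium citrate, pH 6, at 80°C for 20 to 30 minutes, then cool them in the buffer and wash.
2. Block for one to two hours in 5% normal donkey serum with 0.3% Triton, and use this as your antibody diluent. Drop the BSA, since anti-goat secondaries can bind contaminating bovine IgG.
3. Keep the primary at 1:500, but rock for 48 to 72 hours at 4°C to improve penetration.
4. Spin the secondary at about 12,000 g for ten minutes to remove aggregates. Use it at 1:500 for two hours, with four ten-minute washes before and after.

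Before committing a series, try a few sham sections with and without retrieval, plus a no-primary control and, ideally, a briefly fixed young mouse section. Look at an unstained section too. Speckles in several channels suggest lipofuscin, in which case use a 647 secondary and a lipofuscin quencher.

If staining stays faint, switch to a biotinylated secondary with ABC and DAB. Judge dendrites in z-stacks, since single planes make them look broken, and expect very few cells after 10 Gy.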